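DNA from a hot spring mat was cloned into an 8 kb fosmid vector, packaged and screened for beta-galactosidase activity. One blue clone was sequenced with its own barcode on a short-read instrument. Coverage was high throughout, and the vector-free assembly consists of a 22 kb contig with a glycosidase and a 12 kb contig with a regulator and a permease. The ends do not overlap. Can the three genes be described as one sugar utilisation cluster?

The answer follows from tracing the molecule through the experiment.

Ligation may join one genomic fragment to one vector, or it may alternate two fragments with two vectors. Packaging selects on total length, L = I + nV, where I is the summed insert length, V is the vector length and n is the number of backbones. Here L is about 42 kb for n = 1 and 50 kb for n = 2. Lambda accepts approximately 38 to 52 kb, so either survives. The assembler then folds identical backbones into one, which is deleted. Simply bridging the remaining contigs could thus unite DNA from different species. We need n, and it has four consequences.

First, n inserts make 2n vector junctions. Search the reads from before vector removal and count whether two or four contig ends meet vector. Two mixed clones also make four, so the DNA must come from a restreaked colony.

Second, each circle holds n vector copies for each copy of insert sequence. Median vector depth divided by median insert depth should therefore approach n. Bias blurs the ratio, and it would be meaningless in a pool without barcodes. These two predictions are deductions whose practical reliability is untested, so check them against the next two.

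Third, and most decisively, a read longer than the backbone can identify both its neighbours. Obtain long reads, assemble the whole circle without removing vector, and demand that each backbone be spanned into unique sequence on either side.

Fourth, cutting a circle n times yields n pieces. Digest with an enzyme having one site per backbone and none elsewhere, and verify that the pieces sum to the assembled length.

If reads or a sequenced PCR product connect the contigs without vector, the genes share a locus. If n = 2, assign annotation and taxonomy separately, regard edge genes as possibly truncated, and subclone to find which insert confers activity. Gene order inside each contig remains useful either way. Meanwhile, report two contigs that may be one interrupted insert or independent fragments, with unknown linkage.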